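"Never reaches 50% inhibition" is easily misread as "does nothing". An HIV antibody may reproducibly block a third of a virus population and still be scored inactive against that strain. A criterion built for typical responses hides real, atypical ones, so the total comes out too low.

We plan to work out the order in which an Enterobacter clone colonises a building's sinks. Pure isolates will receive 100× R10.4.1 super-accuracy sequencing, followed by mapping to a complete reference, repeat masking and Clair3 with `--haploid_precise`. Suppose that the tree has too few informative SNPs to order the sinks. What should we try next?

| Part | Antibody assay | Sink survey |
|---|---|---|
| Requirement | Half-inhibition | Homozygous label |
| Real case rejected | Low plateau | Mislabelled SNP |
| False impression | Narrow activity | Little divergence |

**Know:** Clair3's option can silently discard well-supported SNPs as heterozygous. Why they get that label is unknown. The antibody threshold can be lowered with controls, but admitting all heterozygous calls adds more mistakes than it repairs. Rechecking only reported sites misses SNPs lost from every carrier.

**Do:** Call the alignments again with PACU, and unmask repeats with unique mapping and normal depth. Recount both callers' sites in all isolates, requiring a clear majority on both strands or assigning N. Validate against Illumina, and compare borderline groups using polished assemblies.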